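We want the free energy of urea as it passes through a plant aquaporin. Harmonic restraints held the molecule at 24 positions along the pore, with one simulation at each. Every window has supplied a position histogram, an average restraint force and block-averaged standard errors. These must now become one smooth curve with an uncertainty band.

A window samples p(x) ∝ exp[−(F+U)/kT], where U is its restraint. Thus −kT ln p − U measures F up to an offset, and the average restraint force approximates F′. Stack both in y.

Model F as a Gaussian process with kernel w²exp[−(x−x′)²/(2ℓ²)], differentiating to obtain the joint value and slope covariance K. Then

y = smooth prediction + offset + sampling error + mismatch.

Block averaging measures only sampling error. If that is all the noise allowed, ℓ can collapse to chase the mismatch. We therefore need two unknown variances, one for values and one for slopes:

C = K + blockdiag(σf²I, σd²I).

Let H mark each value's window, with zero rows for slopes. Integrating out the offsets gives

P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹.

An omitted observation has residual (Py)ᵢ/Pᵢᵢ and variance 1/Pᵢᵢ, so the leave-one-out score is ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].

Add broad log priors, sample the logarithms of ℓ, w, σf and σd together, and average the resulting profiles. Their covariance is the mean conditional covariance plus the covariance of conditional means.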